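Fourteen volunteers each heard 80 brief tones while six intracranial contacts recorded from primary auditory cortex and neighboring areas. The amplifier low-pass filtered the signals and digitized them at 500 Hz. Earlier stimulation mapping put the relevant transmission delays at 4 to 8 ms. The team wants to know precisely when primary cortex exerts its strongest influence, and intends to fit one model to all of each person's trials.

Because signals arrive after a delay, write the present sample as x(t) = Σ_r A_r(t)x(t−r) + e(t). If identical tones evoke the same coupling, every trial supplies another equation for the same matrices. Stacking these equations and allowing the coefficients a random walk yields the jointly fitted General Linear Kalman Filter.

The number of unknowns grows with delay multiplied by sampling rate. At 1000–2000 Hz, numerous lags and rapid adaptation can make joint estimates overfit and conceal the driver, which calls for separate trial fits. These recordings, however, are at 500 Hz, where four lags span the known delays. The team should proceed as intended and benefit from joint fitting's quicker tracking.

Use order four and adaptation constants of 0.02–0.05. In frequency terms, the model becomes A(f,t) = I − Σ_r A_r(t)exp(−2πifr/500), so j's normalized influence on k is |A_kj|²/Σ_m|A_km|². Average within the chosen band, sum primary cortex's outgoing links, and locate the maximum.

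As usual, confirm that its latency is plausible, that its lead survives bootstrapping over volunteers, and that adjacent settings agree.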